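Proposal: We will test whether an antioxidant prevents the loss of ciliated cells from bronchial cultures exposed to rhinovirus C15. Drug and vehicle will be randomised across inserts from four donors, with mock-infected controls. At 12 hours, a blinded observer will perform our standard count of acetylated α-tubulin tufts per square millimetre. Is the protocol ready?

Review: You equate a missing marker with a missing cell, but injured cells can lose markers and stay put. High-dose cisplatin, probably by suppressing protein synthesis, makes cultured ear hair cells nearly invisible to their usual stain although they remain. Your tuft count could similarly exaggerate loss, and mistake preserved staining for rescued cells.

Revise it first. By 12 hours, rhinovirus C can disperse apical tubulin in ciliated cells that retain FOXJ1. Count FOXJ1-positive nuclei per area as your measure of remaining ciliated cells, and report tufts separately. As findings are inconsistent across labs, add dsRNA staining and check, in both drug and vehicle groups, whether infected FOXJ1-positive cells lack tufts more often than those in mocks.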